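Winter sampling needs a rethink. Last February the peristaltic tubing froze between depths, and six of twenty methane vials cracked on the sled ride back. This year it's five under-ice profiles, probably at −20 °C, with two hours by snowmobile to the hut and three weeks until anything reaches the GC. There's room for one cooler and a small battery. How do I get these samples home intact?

Keep the samples just above freezing, using the cooler as a warm box. The vials almost certainly cracked because they froze.

1. Replace the pump with a narrow Kemmerer or Niskin sampler, kept submerged between casts. If you must pump, insulate the tubing, run continuously between depths and keep the battery and spare tubing inside your coat.
2. Work in a pop-up shelter. Fill duplicate 60 mL serum bottles from the bottom, overflowing two or three volumes.
3. Preserve immediately to pH below 2, usually with 0.3 mL of 6 M HCl, and crimp bubble-free with thick butyl stoppers. Keep the stoppers warm, since cold butyl seals badly.
4. Put each bottle straight into a foam sleeve in the cooler, beside three or four litres of water at about 10 °C in plastic bottles. That water releases plenty of heat before freezing solid, so you need no heater.
5. Store dark at about 4 °C, off the hut floor, with a few travelling standards to reveal leaks.

If the hut freezes too, equilibrate a headspace in a syringe on site and inject 20 mL of gas into evacuated 12 mL Exetainers. Record volumes, temperature and pressure, and take air blanks.

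Rehearse overnight with the packed cooler and a logger in a −20 °C freezer.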